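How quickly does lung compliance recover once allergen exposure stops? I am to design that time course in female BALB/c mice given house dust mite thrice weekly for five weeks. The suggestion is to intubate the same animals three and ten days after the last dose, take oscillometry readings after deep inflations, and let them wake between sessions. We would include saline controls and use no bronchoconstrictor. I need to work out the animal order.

I should use separate cohorts for the two days and make full-range compliance the primary outcome. Reusing mice is attractive, but oscillometric compliance is already nearly normal on day three in this model, leaving me almost no recovery to follow. Partial loops from air-filled lungs show only a slight fall. Full-range loops, starting from degassed lungs, show a loss of about a third, with roughly half of that remaining on day ten.

Degassing is terminal, so each mouse can supply just one time point. At each session I'll complete the smaller maneuvers, confirm deep anesthesia, and degas by oxygen absorption. Then I'll ramp to 40 cmH₂O and bring the pressure down to −10 cmH₂O. I'll express each exposed group's deficit as a percentage of its same-day control mean, and plan group sizes around the smaller, later deficit.

My figure will describe recovery of full-range compliance. It won't establish that tissue softens or ordinary breathing improves. I'll order enough mice for an exposed group and a saline group on each day.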